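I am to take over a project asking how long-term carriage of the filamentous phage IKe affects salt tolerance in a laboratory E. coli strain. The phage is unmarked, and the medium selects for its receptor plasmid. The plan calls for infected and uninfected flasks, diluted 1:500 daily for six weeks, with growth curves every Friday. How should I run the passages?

My curves won't tell me whether IKe is still there, because bacteria adapt without it. M13 can drop out of most E. coli populations passaged without fresh hosts, even under receptor plasmid selection. With a different phage and dilution, that is only a risk, so I need monitoring first.

I'll freeze every flask at the start and weekly, controls too. I'll spot 2 µl of diluted starting and current filtrates on 0.7% LB overlays seeded with 200 µl of uninfected ancestor, then run phage PCR on negatives.

If titres fall, I'll challenge PCR-negative colonies with the original phage. Should they be susceptible, I'll restart from phage-positive stock with and without 1% uninfected ancestor at each transfer. That maintains M13, but I'd have to see whether it is enough here. It adds gene flow and horizontal transmission, so matching controls would get it too. Should they be resistant, I'll consider a selectable phage marker, since added hosts might sustain phage while most evolving cells stay uninfected.

While titres hold, I'll keep the 1:500 transfers as planned.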